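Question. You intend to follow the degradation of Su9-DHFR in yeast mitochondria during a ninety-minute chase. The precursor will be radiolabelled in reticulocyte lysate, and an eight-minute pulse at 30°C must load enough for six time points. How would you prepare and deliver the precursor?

Model answer. Unfolding the passenger seems attractive, but involves isolating the precursor, and isolation tends to shed weakly bound partners. Antibody fragments possibly slip off influenza antigen in this way during purification, leaving their sites undetected.

Here the partners at risk are the lysate's targeting factors. Losing them would weaken the pulse, and late chase points could fade into background.

Ammonium sulfate precipitation followed by urea lowers import with the strong Su9 presequence, probably for this reason, so keep the precursor in undiluted lysate. Warm the mitochondria for ten minutes with 2 mM ATP and 2 mM NADH, then add lysate and mix immediately. Use amounts titrated to the plateau of imported signal, and end the pulse by tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.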